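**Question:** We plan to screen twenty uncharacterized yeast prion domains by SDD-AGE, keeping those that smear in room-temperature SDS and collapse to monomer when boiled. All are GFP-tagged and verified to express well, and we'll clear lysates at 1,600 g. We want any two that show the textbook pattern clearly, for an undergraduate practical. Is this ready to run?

**Best answer:** Most people would ask whether foreign domains express, but you have that covered.

More interesting is that you're judging unknowns by an all-or-nothing pattern, which tends to lose real but atypical cases. Water laboratories miss some Legionella pneumophila this way, because certain isolates fail both the standard nutritional and antibody tests. Your rule would reject amyloids that partly survive boiling or enter the gel only after it, and you may well have some.

That only misleads, though, if you need to find every amyloid or interpret the rejects. You want two specimens of the textbook pattern, so a heat-resistant amyloid would be unsuitable even if correctly recognised.

Go ahead. Hold paired aliquots in 1% SDS for about seven minutes, one at room temperature and one boiling, run them on 1.8% agarose with 0.1% SDS, and pick the two cleanest smears that collapse.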